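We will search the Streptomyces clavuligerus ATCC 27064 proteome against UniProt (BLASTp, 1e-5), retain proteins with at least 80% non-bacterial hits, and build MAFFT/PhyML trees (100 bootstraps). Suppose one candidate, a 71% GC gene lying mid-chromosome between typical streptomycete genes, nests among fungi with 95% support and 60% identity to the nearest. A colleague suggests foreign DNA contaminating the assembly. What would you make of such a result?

I'll first ask what contamination would require. Stray fungal DNA would usually form a separate contig, with different composition and a close match to its source. This gene sits between streptomycete genes, matches their unusually high GC content and is only 60% identical to its nearest fungal relative. I would need both an unsampled, GC-rich contaminant and a misassembly at each flank. That is very unlikely, and reads spanning the junctions would close the question cheaply.

Could the tree mislead me? Bootstrap support does not protect against missing bacterial homologues or long-branch attraction. Still, 60% identity should align reliably, and nesting within fungi is stronger evidence than merely being their sister group. Overturning it would take a wrong root or substantial missing diversity, so I would check the rooting and include the closest bacterial homologues, without expecting the result to vanish.

I would treat this as a real S. clavuligerus gene and a good candidate for horizontal transfer from a fungal lineage. Its host-like GC content fits an old acquisition that has since adapted to the genome. Its distribution in related streptomycetes would help date the transfer and show whether it arrived in an ancestor.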